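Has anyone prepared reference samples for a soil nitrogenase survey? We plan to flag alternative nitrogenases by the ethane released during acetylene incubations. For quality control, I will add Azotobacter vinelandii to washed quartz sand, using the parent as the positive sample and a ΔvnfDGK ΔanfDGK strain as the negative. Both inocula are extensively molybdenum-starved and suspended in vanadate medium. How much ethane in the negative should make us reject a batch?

Ethane forms as a side product of acetylene reduction, and its production does not require Vnf or Anf structural proteins. With Mo depleted and vanadate available, your deletion strain accumulates NifDK, possibly containing FeV-co. It can give as much ethylene as its parent and the same ethane fraction, roughly 0.6%. Your rule could therefore reject perfectly good batches.

Set the background limit with sterile sand, medium and acetylene. For an active reference expected to lack detectable ethane, grow cells with 1 µM Mo. For a positive that excludes NifDK, use Mo-depleted ΔnifDK cells with vanadate, expecting around 1% ethane. Do not demand 2–3%.

Inject about 500 µL onto Porapak N at 60°C, and establish that ethane at 0.3% of ethylene is detectable. If the double mutant is active, check its deletions and proteins before calling it contaminated.

These expectations rest on limited liquid-culture evidence. Try them on your sand first, since it may supply Mo. Whether other species behave similarly is untested, so seek transcript or protein evidence before assigning soil ethane to particular enzymes.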